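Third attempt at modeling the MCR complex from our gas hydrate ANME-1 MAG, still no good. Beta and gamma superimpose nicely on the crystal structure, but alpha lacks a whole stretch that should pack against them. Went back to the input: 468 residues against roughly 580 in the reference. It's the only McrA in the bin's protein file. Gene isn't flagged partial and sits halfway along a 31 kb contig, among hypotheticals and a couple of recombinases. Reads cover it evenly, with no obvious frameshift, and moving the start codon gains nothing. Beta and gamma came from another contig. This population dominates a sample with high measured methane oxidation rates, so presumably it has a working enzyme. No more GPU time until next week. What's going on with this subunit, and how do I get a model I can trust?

My best bet is that you've been modeling a truncated extra copy, and the working mcrA is missing from your protein file. In ANME-1, mcrA normally follows mcrB and mcrG in one operon, but some also carry a very similar lone copy, about 100 residues shorter and of unknown function. Check whether your recombinases are XerC/XerD-type tyrosine integrases, its typical neighbors. "Not partial" only means the gene caller found a start and a stop.

The quickest test is to look at the raw DNA immediately downstream of mcrG:

- If the contig ends, the assembly probably broke there, perhaps because of the duplicate or strain variation. Gene callers can skip the leftover piece of mcrA, so run tblastn with the reference McrA against that end (blastn with the gene for very short remnants). A fragment covering the same reference positions as your short copy, with different neighbors, indicates two loci. Then search the whole assembly, including unbinned contigs, and follow the graph from mcrG in Bandage. If you find only fragments, reassemble the reads mapping to the bin and those hits, with their mates.
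- If there is an unannotated gap or pseudogene, run blastx on it. A missed call or assembly frameshift could have kept the real gene out of the protein file. Correct it only where reads support the change.
- If the missing stretch is there by itself, away from a contig end, an inserted element may have split the original gene. Look for reads spanning an uninterrupted version, since another strain could supply the activity.

Accept a candidate when it aligns over roughly 580 residues, groups with ANME-1 McrA, has coverage similar to mcrBG and is linked to mcrG by read pairs. Length and linkage matter most, since both copies can cluster together in a tree. If nothing turns up or short reads can't separate them, PCR outward from mcrG with a conserved mcrA primer, or use long reads. Meanwhile, a close relative's full McrA is a reasonable stand-in if labeled as such.

None of this needs a GPU, and you can build a homology model this week with SWISS-MODEL or MODELLER on the ANME-1 structure, PDB 3SQG. Use two copies of each subunit, because both alpha chains contribute to each active site, and transfer the cofactors from the template. Prepare your alignments now, then check next week's prediction for restored packing, low interface PAE and an intact F430 pocket.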